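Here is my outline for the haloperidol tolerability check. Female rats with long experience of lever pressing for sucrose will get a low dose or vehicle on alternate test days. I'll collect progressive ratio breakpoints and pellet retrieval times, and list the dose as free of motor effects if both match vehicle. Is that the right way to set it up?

Add an activity measure before making that claim. In well-trained male mice on touchscreens, sulpiride can reduce activity while breakpoint and latencies show no clear change. Not every regimen does this, so treat it as a risk to check in your rats.

Record beam breaks per minute at both ends of the box during lever sessions. For each rat, calculate percentage change from vehicle separately for both rates, breakpoint and retrieval time, then compare confidence intervals. If activity clearly drops, list that dose and delay as reducing activity, however normal the pressing looks.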